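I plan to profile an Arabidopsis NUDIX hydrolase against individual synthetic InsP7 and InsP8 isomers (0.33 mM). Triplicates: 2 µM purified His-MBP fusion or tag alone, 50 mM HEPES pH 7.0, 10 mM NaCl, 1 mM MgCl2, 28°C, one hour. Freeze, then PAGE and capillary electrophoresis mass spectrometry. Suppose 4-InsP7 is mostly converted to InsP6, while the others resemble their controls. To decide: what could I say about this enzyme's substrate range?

I first wonder how much activity could hide behind an unchanged sample. There are 165 substrate molecules per enzyme, so converting most of the 4-InsP7 requires only about two turnovers per minute. If conversion is 80% and I could overlook a 10% loss, a rough first-order estimate says that an isomer cleaved fifteen times more slowly would look resistant. That is a modest gap for NUDIX enzymes, which often accept related substrates, and such an isomer could be largely consumed with more enzyme and time.

I also consider what the usual NUDIX assay relies on. With nucleotide substrates, magnesium is normally in excess, leaving free metal for catalysis. Inositol pyrophosphates bind several magnesium ions each, so 0.33 mM substrate could sequester much of the 1 mM supplied. Cleavage of 4-InsP7 shows that enough remains for that reaction, and the other InsP7 isomers should bind broadly similar amounts. This is unlikely to create the preference, although it could further suppress weak activities, especially on InsP8.

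I could say that the enzyme prefers 4-InsP7 among the isomers tested and converts it to InsP6 under these conditions. I could not say that its range is restricted to 4-InsP7, because slower cleavage of others is quite plausible. To define that range, I would run time courses with five- to tenfold more enzyme and matched tag controls, include a modestly higher magnesium concentration while watching for precipitation, and quantify product formation by mass spectrometry.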